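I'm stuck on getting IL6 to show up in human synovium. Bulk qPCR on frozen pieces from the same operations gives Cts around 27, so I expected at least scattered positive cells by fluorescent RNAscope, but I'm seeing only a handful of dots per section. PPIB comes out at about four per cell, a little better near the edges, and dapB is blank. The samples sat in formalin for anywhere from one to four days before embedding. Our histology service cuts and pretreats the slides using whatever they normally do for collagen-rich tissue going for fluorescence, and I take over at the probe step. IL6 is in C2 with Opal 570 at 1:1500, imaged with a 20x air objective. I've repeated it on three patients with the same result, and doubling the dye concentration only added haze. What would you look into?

I'd get the service's exact pretreatment first. Four PPIB dots per cell is borderline, so you may be losing a sparse target.

1. Ask whether they bleach autofluorescence, especially with alkaline peroxide, which probably degrades RNA before your probes can bind. Compare their slides with fresh, untreated sections you pretreat yourself. If that bleach is needed, do it after AMP3 and before the first HRP reagent, checking PPIB against an unbleached neighbor.
2. Long fixation may be masking RNA. Compare 15 and 30 minutes of retrieval, with 30 to 40 minutes of Protease Plus. Rising PPIB indicates masking, while persistently low counts suggest degradation, so try the shortest-fixed block or frozen tissue.
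3. Image z-stacks at 40x or 60x oil to catch dim dots, keeping Opal at 1:1500.
4. Verify the IL6 probe (1:50) and HRP-C2 on an LPS-stimulated monocyte pellet.

If PPIB improves and that control works, survey several levels, since a few focal cells could explain your Ct.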